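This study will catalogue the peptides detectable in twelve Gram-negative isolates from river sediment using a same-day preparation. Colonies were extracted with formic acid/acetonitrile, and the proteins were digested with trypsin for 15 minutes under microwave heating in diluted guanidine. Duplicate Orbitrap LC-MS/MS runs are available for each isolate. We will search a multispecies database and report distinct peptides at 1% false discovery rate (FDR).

The customary search allows two missed cleavages, which presumes that trypsin nearly finished its work. Our preparation may instead consist mostly of long peptides with several uncut sites. Their sequences would never be scored, and the remaining identifications would make digestion look better than it was.

We will therefore begin with five missed cleavages, a mass ceiling near 6,000 Da, and length and charge ranges covering the observed precursors. To establish those ranges, we will plot M = z × (m/z − 1.0073) for every fragmented precursor, whether identified or not. Thorough digests fall mostly below 3,000 Da.

Three representative files will be searched at limits of two, three, four and five, with FDR and all other settings fixed. We will go higher if counts are still rising, then apply the smallest limit near the plateau to every isolate. Added peptides must contain the extra uncut sites and score well above decoys.

We anticipate two to three times the default yield, although support for that figure is narrow and our sweep will decide the setting.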